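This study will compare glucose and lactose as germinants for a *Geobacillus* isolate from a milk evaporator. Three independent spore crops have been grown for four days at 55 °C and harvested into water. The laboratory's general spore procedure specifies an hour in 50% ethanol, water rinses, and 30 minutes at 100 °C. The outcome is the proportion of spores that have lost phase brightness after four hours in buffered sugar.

We will omit the heating from the primary analysis. Ethanol already activates these spores, and subsequent heating can suppress germination to 5% or less, making both sugars appear ineffective.

Spores will receive 50% ethanol for one hour at 25 °C and four water washes. Untreated, heat-only and ethanol-then-heat portions of each crop will check that this isolate follows the pattern, which rests on limited evidence. We will score 100–150 spores before and after incubation at 55 °C, alongside sugar-free controls. Failure in doubly treated portions will not count against either sugar.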